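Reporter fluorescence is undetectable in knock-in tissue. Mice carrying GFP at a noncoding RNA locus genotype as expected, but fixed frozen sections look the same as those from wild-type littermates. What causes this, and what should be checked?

Most often, there is too little GFP to see above tissue autofluorescence. Many noncoding RNA promoters are weak, and fixation both dims GFP and raises background. Stain with a validated anti-GFP antibody and a far-red secondary, alongside wild-type and known GFP-positive tissue, adding tyramide amplification if needed. Fix in 4% paraformaldehyde at 4°C for about 2 to 4 hours for small samples, then cryoprotect in 30% sucrose. Avoid alcohols and acetone, which quench GFP, and always fix before freezing, since soluble GFP leaks from unfixed sections.

The next possibility is that the reporter is transcribed but not translated. GFP placed within a largely intact noncoding RNA can be defeated by nuclear retention, upstream start codons or nonsense-mediated decay, and Drosha can cleave the message at a microRNA locus. Check that the cassette has its own Kozak sequence, start codon and polyadenylation signal. The usual remedy is to retarget it close to the transcription start site.

The allele may also be silent. A retained selection cassette can interfere with transcription and should be removed with Cre or Flp, as appropriate. If the locus is imprinted, transmit the reporter through the other parent. Sequence across the insertion too, since routine genotyping misses mutations and rearrangements. A reporter replacing a long noncoding RNA from exon 1 onward can fail despite an intact promoter, possibly through loss of regulatory or splicing elements. If yours has that design and stays silent, consider an allele starting in exon 2.

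The quickest way to separate these is RT-qPCR for GFP and the native RNA in heterozygotes, using the tissue and age of highest expression, DNase treatment and a no-RT control. Native RNA without GFP RNA indicates a silent allele or unstable transcript. If both are present, positive antibody staining confirms a sensitivity problem, while negative staining suggests poor translation or very little protein. If neither is present, test wild types to confirm that you are sampling the right tissue and stage.

Should the protein remain undetectable, map the native RNA in wild-type sections by RNAscope or single-molecule FISH before investing in another allele.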